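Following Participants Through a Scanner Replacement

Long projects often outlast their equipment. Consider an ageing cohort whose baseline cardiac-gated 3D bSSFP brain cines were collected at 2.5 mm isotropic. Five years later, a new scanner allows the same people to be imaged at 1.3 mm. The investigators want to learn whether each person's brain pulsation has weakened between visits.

Cine images record brightness, from which phase-based optical flow deduces movement. Voxels straddling tissue and fluid may therefore contribute spurious motion instead of merely diluting it. Beyond about 1.8 mm, estimates can run high despite equal matrices and physical smoothing, so a sharper follow-up can imitate decline. Evidence remains qualitative, with no proven mechanism or correction. Ideally, hold one resolution between 1.2 and 1.8 mm throughout. Failing that, scan volunteers repeatedly under both protocols, and compare visits only if the protocols agree within repeatability.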